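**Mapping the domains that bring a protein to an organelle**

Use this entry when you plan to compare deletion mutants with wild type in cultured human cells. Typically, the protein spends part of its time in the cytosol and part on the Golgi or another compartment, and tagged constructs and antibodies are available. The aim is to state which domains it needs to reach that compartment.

The cytosolic pool is the detail to notice, because stained cells may misreport the balance between bound and free protein. Severe targeting loss can look normal, as is known for a GBF1 truncation in Triton-permeabilized HeLa cells, and real targeting can vanish during processing.

1. Express fluorescent constructs at similar, near-endogenous levels, so that abundance doesn't confound the comparison.
2. Include unfused fluorescent protein, because overlapping cytosol contributes organelle signal.
3. Image live at 37°C without saturation, so that both pools are recorded unprocessed.
4. Mask the organelle from an independent marker, so that weak targeting cannot shrink the mask.
5. Subtract background and divide summed organelle signal by summed cell signal, because appearance alone doesn't give the share. Cover 20–30 cells per construct across independent transfections.
6. Before trusting fixed images, confirm that these shares survive fixation and permeabilization and that antibody staining agrees, because outcomes differ between laboratories.

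Assign each domain's role from its mutant's live share relative to wild type, and record stain-only results as unresolved.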